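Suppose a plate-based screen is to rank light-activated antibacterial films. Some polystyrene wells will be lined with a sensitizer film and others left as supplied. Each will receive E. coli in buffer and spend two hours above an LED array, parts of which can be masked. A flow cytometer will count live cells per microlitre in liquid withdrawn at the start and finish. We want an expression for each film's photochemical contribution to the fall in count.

Give each surface its own background term. Surviving fractions multiply, so losses expressed as L = log10(start/finish) add. Let b be the dark loss in bare wells, c that in lined wells, h the effect of light alone, taken as common to both, and p the film's photochemical contribution. Then:

L(bare, masked) = b

L(bare, lit) = b + h

L(lined, masked) = c

L(lined, lit) = c + h + p

The familiar subtraction of lit bare wells from lit lined wells gives p + c − b. It recovers p only when c equals b, and these can be far apart. For E. coli with roughened acrylic, b is about 0.3 over a couple of hours, while a ZnF16Pc coating brings c close to zero, so the answer comes out about 0.3 log too small. Polystyrene and other films need not follow that pattern, so both terms must be measured.

Eliminating the backgrounds gives:

p = [L(lined, lit) − L(lined, masked)] − [L(bare, lit) − L(bare, masked)]

Allocate at least three wells to each condition, report b separately, and rank the films by p using each film's own masked wells.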